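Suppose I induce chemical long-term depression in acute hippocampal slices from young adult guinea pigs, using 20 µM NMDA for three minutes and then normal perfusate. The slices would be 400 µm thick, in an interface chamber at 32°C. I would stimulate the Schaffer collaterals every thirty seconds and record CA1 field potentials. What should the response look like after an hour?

Best answer: It will probably be smaller, but the reason could be ambiguous. You are counting on passive clearance to terminate an excitation that promotes itself. Under those conditions, the tail of a dose may hold some cells in the excited state until they cannot recover, and a population signal won't identify them.

The agent here is NMDA, and the feedback is depolarization expelling magnesium from its receptor channels. Together these probably account for the irreversible depolarization of some neurons when young adult mouse slices get your dose and only a wash. Such cells would contribute less to a field potential, making synaptic depression look larger than it is. For guinea pigs this is just a suspicion. Plain washout has worked for field recordings in juvenile slices, though that doesn't settle matters for adults.

I would adopt the mouse procedure, in which NMDA is followed at once by the antagonist APV, 100 µM for five minutes, in perfusate containing 1.3 mM magnesium and 1 mM ascorbate. Mouse synaptic currents still end up roughly 30% smaller, but don't assume that figure for your fields. Check when APV really reaches the tissue, and record intracellularly from pilot cells with and without it. They should regain their resting potential before you call a smaller field response depression.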